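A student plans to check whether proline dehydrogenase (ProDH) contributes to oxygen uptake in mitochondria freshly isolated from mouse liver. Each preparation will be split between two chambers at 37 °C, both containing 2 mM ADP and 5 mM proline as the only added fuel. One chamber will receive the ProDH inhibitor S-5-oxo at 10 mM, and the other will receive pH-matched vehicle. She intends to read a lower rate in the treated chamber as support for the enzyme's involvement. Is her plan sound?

Write the vehicle rate as V = B + P, where P is respiration that depends on ProDH and B is background. If the inhibitor removes a fraction f of P and leaves B alone, the treated rate is I = B + (1 − f)P. Subtracting gives

V − I = fP.

A difference near zero can therefore mean that either P or f is near zero. The second case arises in isolated mouse kidney mitochondria on 5 mM proline. Their respiration runs through ProDH, yet 10 mM S-5-oxo does not detectably lower it, for unknown reasons. Kidney work should start with tetrahydro-2-furoic acid (THFA) instead.

These mitochondria come from mouse liver, where 10 mM S-5-oxo does inhibit respiration on 5 mM proline. Thus f is above zero, and the subtraction can reveal ProDH dependence. Because f need not equal one, the difference may not capture the enzyme's whole contribution.

Her plan is sound. She should calculate V − I for each preparation and take a reproducible drop as support for ProDH involvement.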